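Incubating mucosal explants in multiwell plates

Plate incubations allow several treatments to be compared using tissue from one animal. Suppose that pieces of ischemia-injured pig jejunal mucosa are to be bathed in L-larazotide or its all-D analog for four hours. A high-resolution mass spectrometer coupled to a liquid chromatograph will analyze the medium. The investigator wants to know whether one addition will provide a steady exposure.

A hasty analysis could declare the D analog stable because little of the familiar L-type fragment appears. The L form mainly yields a product without its C-terminal glycine, but the D form mainly yields one without a single N-terminal glycine. On injured pig jejunum ex vivo, the analog lasts only about twice as long, and most is lost within four hours.

Bonds between D-residues do resist most mammalian peptidases. Glycine, however, has no mirror-image form, and continued trimming by brush-border enzymes probably explains the small gain. Agreement between laboratories is incomplete, so determine survival in the wells you will use.

1. Prepare matched tissue pieces in equal volumes of medium, along with wells containing medium alone.
2. Add the two forms to separate wells at the same concentration, both with and without tissue.
3. Sample at 0, 30, 60, 120 and 240 minutes, quenching promptly so that digestion does not continue in the tube.
4. Measure each parent and the products trimmed from either end and from both. This step matters most. Include loss of one N-terminal glycine, both N-terminal glycines, the C-terminal glycine alone, and all three. The two single-glycine losses have identical masses, so distinguish them by retention time or tandem spectra.
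5. Plot parent concentration and fragment accumulation together. If the natural logarithm of parent concentration falls linearly with slope −k, the half-life is 0.693/k.

The pattern determines the next move. Disappearance from medium alone calls for checks of adsorption and chemical stability. Disappearance only with tissue, but without the listed products, calls for a search for uptake, passage into the tissue or other cleavages. If the parent barely changes, accept a single addition. If it declines as glycine-trimmed products rise, build the incubation around the measured half-life and test a spread of doses, since a larger dose need not give a larger benefit.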